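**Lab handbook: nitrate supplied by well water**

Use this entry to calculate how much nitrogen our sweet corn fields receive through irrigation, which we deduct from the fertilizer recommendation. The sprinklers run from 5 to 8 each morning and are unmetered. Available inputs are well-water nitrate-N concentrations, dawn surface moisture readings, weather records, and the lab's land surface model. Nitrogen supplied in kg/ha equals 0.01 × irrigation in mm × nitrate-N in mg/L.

Fitting moisture with a constant water input is customary, but can overstate irrigation, and therefore the nitrogen credit, by around half.

1. Confine modeled irrigation to 5–8 a.m. when fitting amounts, because pulses can sustain higher average moisture with equal water. An offset of 0.01 cm³/cm³ can alter the credit by 20% or more.
2. Recover a known simulated morning total under both schedules, because the effect's size is disputed among labs.
3. Check seasonal bias before calculating nitrogen, because inflated estimates can still correlate almost perfectly with true irrigation.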